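Dear colleague,

Three weeks after birth, a mouse's cortex still holds many sister astrocytes lying side by side, though hardly any are dividing. Pairs form less often by then, but they also come apart more slowly, and some probably remain together. Their continued abundance disguises how far proliferation has fallen.

Yeast offer another deceptively quiet result. Stop protein synthesis, and a mutant that releases protein from stable prion aggregates may show no rise in the soluble pool, because the aggregates keep taking it back. Only the decline in wild type exposes the difference. In yeast, and probably in the cortex too, removal masks a change in supply.

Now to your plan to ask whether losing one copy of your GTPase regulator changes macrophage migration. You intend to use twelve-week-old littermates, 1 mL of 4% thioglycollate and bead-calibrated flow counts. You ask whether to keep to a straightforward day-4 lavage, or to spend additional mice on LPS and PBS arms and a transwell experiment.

Think of arriving macrophages as newly formed pairs or released protein, and departing ones as pairs dispersing or protein recaptured. Since motility serves both journeys, your heterozygotes could resemble the older cortex, with less coming in and less going out. You would then report no phenotype when there was one.

Please spend the mice. A migration defect can sit behind a perfectly normal late count, though the cancelling flows are a plausible account and not a proven one. Borrow the yeast workers' comparison of ratios, but supply a trigger for exit. On day 4, randomize each genotype to 1.25 µg LPS or PBS, and lavage four hours later. Once a pilot shows a clear wild-type fall, test whether the LPS/PBS ratio differs between genotypes. The PBS arms give you your ordinary count anyway. And however those numbers look, run the 18-hour transwell on LPS-naive cells, comparing migration with and without MCP-1 separately.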